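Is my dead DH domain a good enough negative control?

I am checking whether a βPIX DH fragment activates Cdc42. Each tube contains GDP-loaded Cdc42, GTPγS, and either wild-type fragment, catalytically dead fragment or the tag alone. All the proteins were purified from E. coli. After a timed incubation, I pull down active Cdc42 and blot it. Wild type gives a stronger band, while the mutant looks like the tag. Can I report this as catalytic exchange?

Yes, the ordinary reading is right here.

A dead DH domain becomes a doubtful control when it can compete for an inhibitor of some other, working GEF. In cells, active non-muscle myosin II binds Dbl-family GEFs through their DH domains and suppresses them. An overexpressed dead fragment can then raise Cdc42-GTP, apparently by pushing endogenous GEFs off myosin. Your tubes, however, contain only purified proteins. There is no myosin to compete for and no endogenous GEF to release, so you can quantify the assay as usual.

1. Use equal molar amounts of wild-type fragment, mutant and tag, and confirm on a stained gel that they are intact.

2. Keep Cdc42, nucleotide, magnesium, temperature and incubation time the same in every tube. Cdc42 exchanges nucleotide slowly by itself, and the tag-only tube measures that background.

3. Choose a time point before the reaction levels off, and a blot exposure that does not saturate the bands.

4. Divide pulled-down Cdc42 by input Cdc42 for each tube. Divide that ratio by the tag-only ratio to obtain fold activation.

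5. Repeat with independent reactions, ideally including a second protein preparation, and report the spread.

If wild type stays above background and the mutant stays near one, report that the fragment stimulates exchange and that the mutation removes detectable activity. You have no need for blebbistatin or a myosin co-immunoprecipitation, since neither would have anything to act on.

Revisit the question only if you move these constructs into cells. Evidence for the myosin effect varies among laboratories, so at that stage you would check the mutant against the tag again in your chosen cell type.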